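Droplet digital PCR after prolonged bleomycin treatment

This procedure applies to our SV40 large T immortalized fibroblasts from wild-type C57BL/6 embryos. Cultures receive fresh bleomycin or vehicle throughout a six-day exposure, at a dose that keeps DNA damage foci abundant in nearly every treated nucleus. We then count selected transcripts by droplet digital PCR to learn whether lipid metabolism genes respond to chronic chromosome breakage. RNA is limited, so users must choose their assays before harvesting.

1. Reserve RNA for Cdkn1a, Mdm2 and Gdf15, and predict increases. Skipping them on the assumption that large T abolishes p53 could hide a major response. The gene is retained, and heavy, continuous damage probably activates enough protein to overcome the inhibition.
2. Confirm damage foci at harvest and replate some cells for colonies. Growth should largely stop, and resistant survivors could dilute the signal.
3. Divide each target's concentration by that of a stable reference transcript, then divide the treated ratio by the vehicle ratio. This measurement matters because the prediction is extrapolated from limited evidence on uncapped telomeres.
4. Look for the three targets to rise together, since Cdkn1a alone does not establish p53 activity.
5. Only then interpret the lipid genes. If they are flat while these targets rise, "p53 was inactive" is an unsupported explanation. Check important negatives in primary cells, as large T might still weaken the response.
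6. Reassess for brief pulses or low doses, which may be too weak to overcome large T.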